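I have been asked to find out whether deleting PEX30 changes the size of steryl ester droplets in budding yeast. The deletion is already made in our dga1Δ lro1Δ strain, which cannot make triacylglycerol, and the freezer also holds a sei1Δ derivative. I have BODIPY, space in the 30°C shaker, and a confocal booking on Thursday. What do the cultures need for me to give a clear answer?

My habit would be to image 30°C cultures, but this background then has such sparse, small droplets that even losing seipin barely shows. I could easily miss a real defect. I will instead grow all three strains at 37°C for 24 hours, from OD600 0.1 in inositol-free synthetic medium with 2% glucose. That raises steryl ester content and droplet number and makes the seipin defect obvious. PEX30 may behave differently, but I will only believe a negative if the parent gains droplets over a 30°C flask and sei1Δ looks plainly abnormal.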